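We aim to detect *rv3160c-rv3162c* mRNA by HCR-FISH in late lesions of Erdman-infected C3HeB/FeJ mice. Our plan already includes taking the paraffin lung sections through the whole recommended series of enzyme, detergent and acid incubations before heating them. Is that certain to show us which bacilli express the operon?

No, although it is a sound plan. In this model, envelope pretreatment uncovers bacilli that heating leaves dark and detects this operon in individual cells.

To see the limit, work backward from a fluorescent spot. It requires RNA that was present, survived processing and bound its probes. The need for binding motivates glycosidases, SDS, proteases, acid, both mycolate esterases and lysozyme ahead of retrieval, which may work by easing entry. The need for survival explains adding 200 U SUPERase·In per 100 µL. Neither measure supplies RNA that is already gone.

Now, rRNA greatly outnumbers any one message. Where even rRNA is faint, as it remains in some late lesions, a blank mRNA channel cannot show that the operon is off.

Success also varies from lab to lab. Before investing in esterase purification, probe conventionally digested sections for 16S, an mRNA you know is expressed and a negative control. If rRNA is evident but specific mRNA is poor, proceed with your full series, checking the gain on adjacent sections with matched mountant and settings. Score expression only in lesions with strong rRNA labeling.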